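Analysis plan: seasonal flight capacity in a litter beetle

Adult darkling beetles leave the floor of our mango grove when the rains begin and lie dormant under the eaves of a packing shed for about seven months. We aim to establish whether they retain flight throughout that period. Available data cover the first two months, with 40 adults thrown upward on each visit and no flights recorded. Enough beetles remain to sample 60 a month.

**Primary endpoint.** We will measure takeoff from a wet tile surrounded by water. Throwing can leave flight-capable dormant beetles wholly unresponsive, so the existing zeros cannot establish loss of flight. Wetness gives rain-avoiding beetles a motive to leave, and the surrounding water blocks the walking route.

**Data collection.** Each month until after arousal, three random groups of 20 will be placed on earthen tiles in plastic trays. Water will half cover each tile and separate it from all sides of the tray. A preliminary run with dormant adults will set a time limit comfortably longer than the slowest departure. That limit, the water depth and the hour will then stay constant.

**Reporting.** We will give fliers over total tested for each tray, since neighbours may trigger each other. Water entries will be listed apart, and remaining beetles scored as showing no flight.

**Interpretation.** The assay's miss rate is unknown, so proportions are minimum estimates. A zero will prompt a check with active adults, when available, and another escape stimulus. Only dissection will justify reporting muscle degeneration.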